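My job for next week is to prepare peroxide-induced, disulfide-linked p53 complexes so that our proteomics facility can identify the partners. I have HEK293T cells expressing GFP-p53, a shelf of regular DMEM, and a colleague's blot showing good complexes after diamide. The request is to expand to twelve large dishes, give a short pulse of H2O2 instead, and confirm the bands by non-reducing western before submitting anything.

I need different medium before I expand anything. Regular DMEM has 25 mM glucose, where peroxide may yield almost no p53 complexes, probably because well-fed cells reduce them quickly. At 5.6 mM, the yield can approach diamide's. I will therefore both grow and pulse the cells in low-glucose DMEM, as using PBS for the pulse alone will not rescue them. The evidence is slim and the adaptation time unknown, so first I will blot small cultures from both media, with and without peroxide, after overnight and several-day adaptation.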